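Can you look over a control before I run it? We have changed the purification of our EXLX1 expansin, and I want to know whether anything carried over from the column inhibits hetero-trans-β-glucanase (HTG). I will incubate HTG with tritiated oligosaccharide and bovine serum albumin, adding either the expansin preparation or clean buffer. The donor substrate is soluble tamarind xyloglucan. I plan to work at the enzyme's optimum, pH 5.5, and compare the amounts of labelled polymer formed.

Your plan is sound, and pH 5.5 is appropriate. A different pH is needed when you want to see expansin stimulate HTG on insoluble cellulose, because that effect is barely detectable at the enzyme's optimum and is strongest at 4.5. Your donor is soluble xyloglucan, on which expansin gives no such stimulation. There is no boost to uncover, and this is an ordinary test for an enzyme inhibitor.

1. Set up triplicates with clean buffer and with several amounts of the preparation, including the largest you expect to use.
2. Keep volume, albumin and final pH the same throughout, and include blanks with inactive HTG.
3. Stop the reactions while product formation is still linear, separate polymer from free oligosaccharide by your normal procedure, and count it.
4. Calculate percentage activity as 100 × (sample − blank) / (buffer control − blank).

Values near 100%, with tight replicates, mean there is no detectable inhibition under these conditions. A decline with increasing dose suggests an inhibitor, in which case dialyse the preparation and test it again.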